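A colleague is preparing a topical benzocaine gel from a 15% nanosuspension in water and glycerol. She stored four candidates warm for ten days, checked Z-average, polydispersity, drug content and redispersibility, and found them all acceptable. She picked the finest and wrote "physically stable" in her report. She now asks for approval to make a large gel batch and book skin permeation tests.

Approval should wait, because the permeation work assumes the drug is still nanosized, and her checks cannot establish that. The smallest crystals dissolve most readily and can supply micron-sized needles, especially during warm storage. Light scattering may go on reporting the remaining nanoparticles while those needles settle. Drug content would stay the same, and the sediment could still shake up easily. By picking the finest candidate, she may have picked the most vulnerable.

She should put undiluted, redispersed samples of all four under an optical microscope at 200× and 500×, without letting them dry. Any needle beyond 2 µm disqualifies a candidate. Fresh preparations need the same inspection, followed, if clear, by another after ten days sealed at room temperature and 40 °C.

Until then, her report should say that mean size changed little and crystal growth was not assessed. Once a needle-free candidate is confirmed on independent preparations, she should repeat the check in a small batch of gel, since a pass in suspension does not carry over automatically.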